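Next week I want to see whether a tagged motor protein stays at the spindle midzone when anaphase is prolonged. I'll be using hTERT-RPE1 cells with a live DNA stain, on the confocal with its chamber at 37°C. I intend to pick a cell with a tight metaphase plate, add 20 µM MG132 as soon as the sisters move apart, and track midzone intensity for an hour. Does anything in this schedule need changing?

The thing to ask is whether the drug will act in time. It doesn't in fly S2 cells at 25°C, which go on to exit mitosis after onset dosing, probably because inhibition is slow to build. With those I'd begin by treating a batch in metaphase and keeping the ones that reached anaphase 30–60 minutes later.

But mine are RPE1 cells at 37°C, where this dose at this moment gives hours of arrest. Whatever explains the fly result, it doesn't alter that. Borrowing the long lead time would only risk stranding my cells in metaphase.

What I do need is to be prompt. Addition at onset or 1–2 minutes before works, while addition 1–2 minutes after leaves anaphase its usual length. I'll have the pipette loaded, take frames quickly, and note exactly when the drug goes in. A DMSO dish will show me normal exit, and I'll watch each movie through in case the chromatids drift back into a metaphase-like arrangement.

I'm keeping the schedule and dosing at onset.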